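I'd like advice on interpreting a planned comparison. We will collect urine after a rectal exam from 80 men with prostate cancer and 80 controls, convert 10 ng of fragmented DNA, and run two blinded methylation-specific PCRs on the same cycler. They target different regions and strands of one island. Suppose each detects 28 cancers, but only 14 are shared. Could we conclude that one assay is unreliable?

Your inference assumes that both tests receive the same evidence. When targets are rare and travel on separate molecules, they may not, and two sound tests can disagree often because each sees only what lands in its reaction.

Your two regions can be parted by fragmentation, and bisulfite leaves the strands as distinct templates. Few copies of either come from tumor, even after the exam. Calling the disagreement a failure could make you discard an assay that contributes 14 cancers of its own.

So no, that result wouldn't show unreliability. Assays like these often detect substantially different patients in low-input urine. Your benchmark should be independence with a modest discount for shared shedding. Independence gives 28 + 28 − (28 × 28)/80, about 46 men positive by either. Retaining 0.7 of the gain over 28, a provisional figure from sparse evidence, predicts about 41. Your supposed total is 42.

Sampling is the probable explanation, but these counts couldn't exclude patchy methylation, strand effects or assay error. Repeat one assay on a fresh aliquot, which should add about as many cases if sampling is responsible. Meanwhile, score the island once, as positive by either assay, and apply the same forecast to your controls. Expect false positives to accumulate, and keep both assays if the additional cancers justify the specificity you lose.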